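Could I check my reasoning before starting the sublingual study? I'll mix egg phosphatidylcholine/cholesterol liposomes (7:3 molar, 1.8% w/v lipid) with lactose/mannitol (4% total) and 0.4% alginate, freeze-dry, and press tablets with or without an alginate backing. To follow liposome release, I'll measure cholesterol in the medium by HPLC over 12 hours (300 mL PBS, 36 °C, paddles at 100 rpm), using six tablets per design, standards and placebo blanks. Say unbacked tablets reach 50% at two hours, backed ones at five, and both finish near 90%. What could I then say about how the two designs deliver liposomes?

If the conclusion proved wrong despite good standards and blanks, the likeliest unseen step would be equating cholesterol with liposomes. HPLC gives the same peak whether cholesterol came from an original vesicle, a fused vesicle or a lipid aggregate.

Drying and compression could certainly damage the vesicles. There is only about 2.2 g of protectant per gram of lipid, and mannitol tends to crystallise, leaving lactose to provide most of the protection. Some fusion, size growth and leakage are therefore plausible. To overturn the release comparison, however, much of the cholesterol would have to leave in a non-vesicular form, or the two designs would have to damage the lipid very differently. Neither is likely. Cholesterol is practically insoluble in PBS, 30 mol% is comfortably accommodated in egg phosphatidylcholine, and there is no detergent to form micelles. This lipid is fluid at 36 °C and spontaneously forms closed bilayers on hydration, so damaged liposomes mostly become different liposomes. Both designs also share the same dried core.

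The other risk is reading the times as sublingual delivery times. A stirred 300 mL bath wets and erodes a tablet far more freely than a thin film of saliva, and tablets are unlikely to stay under the tongue for 12 hours. This limits extrapolation to the mouth, but leaves the comparison in the bath intact.

The supported conclusion is that the backing slows release of liposomal lipid in vitro, extending the half-release time about 2.5-fold, from two to five hours, while both designs ultimately release about 90%. That lipid is most likely vesicular. Claiming that the original size and contents survive would need sizing and an entrapped-marker measurement on released material, while directional release or mucosal uptake would need a diffusion-cell experiment.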